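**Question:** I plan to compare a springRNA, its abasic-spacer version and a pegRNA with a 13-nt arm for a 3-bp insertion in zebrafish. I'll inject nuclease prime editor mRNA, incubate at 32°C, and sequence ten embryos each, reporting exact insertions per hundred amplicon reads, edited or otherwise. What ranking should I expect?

**Best answer:** With any normalised score, I ask whether the treatment can change the normaliser and fake an improvement. Some inhibitors of the kinase AKT, for instance, deplete the total protein and thereby inflate its phosphorylated fraction. Your spacer can do something comparable to scores based on edited reads, because it removes scaffold-containing products from that category.

But you count unedited reads too. An allele that escapes faulty editing stays in your denominator, so your ranking can be taken at face value.

Expect the pegRNA to lead severalfold, with both springRNAs at perhaps a few percent, though loci vary. The spacer's benefit in cultured human cells doesn't detectably carry over to these embryos. Run the comparison as planned and take the highest scorer.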